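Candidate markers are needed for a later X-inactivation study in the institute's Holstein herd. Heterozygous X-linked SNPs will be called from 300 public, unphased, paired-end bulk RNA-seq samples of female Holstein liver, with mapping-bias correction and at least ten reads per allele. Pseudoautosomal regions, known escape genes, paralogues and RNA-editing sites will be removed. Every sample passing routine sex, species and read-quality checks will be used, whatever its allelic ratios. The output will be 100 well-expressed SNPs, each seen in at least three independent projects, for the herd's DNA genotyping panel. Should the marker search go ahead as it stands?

Calling heterozygotes from RNA requires both alleles to be expressed, which might seem doubtful on a chromosome subject to inactivation. Bulk liver, however, contains many cell lineages, some using the maternal X and others the paternal, so an ordinary inactivated gene usually shows both alleles. A strongly skewed animal, or a biopsy dominated by one clonal patch, could look homozygous. That would bias an estimate of skewing, but none is being made here. Among 300 samples, a usefully common SNP has many other chances to appear, and filtering on allelic ratios would bring no clear benefit.

The converse concern is that two alleles can appear without true X-linked heterozygosity. Paralogous reads, RNA editing and pseudoautosomal sequence are already excluded, while sex checks limit contributions from Y-linked copies. Random sequencing errors will rarely provide ten supporting reads at the same position across three projects. Pooled or cross-contaminated cattle libraries could make a homozygote look heterozygous, but both alleles would still exist in cattle, so the candidate would generally remain a real polymorphism. Any surviving systematic artefact will be exposed when the herd's DNA is genotyped, at the cost of a panel slot.

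Genes that escape inactivation without being annotated could be modestly favoured, since they show both alleles even in skewed samples. Yet mosaic liver makes normally inactivated genes readily discoverable too, so escapees should remain a minority of 100 markers. Their behaviour is a matter for the later expression study, and inclusion on a candidate list makes no claim about it.

Finally, public animals might carry variants that the institute's herd lacks. Holsteins share heavily used sires internationally, and recurrence across independent projects favours common alleles, so a good proportion should segregate locally. Each cow needs only several informative sites.

The search should go ahead as written. Confidence is high that it will supply an adequate candidate panel, because its likely errors merely omit some usable markers or include a few unhelpful ones.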